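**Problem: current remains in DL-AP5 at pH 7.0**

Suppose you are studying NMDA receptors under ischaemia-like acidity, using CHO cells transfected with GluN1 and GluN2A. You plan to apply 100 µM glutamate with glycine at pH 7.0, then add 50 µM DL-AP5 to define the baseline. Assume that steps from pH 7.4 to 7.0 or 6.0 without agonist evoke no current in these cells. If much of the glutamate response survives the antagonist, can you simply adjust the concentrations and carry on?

Taking the remaining current as baseline would underestimate the NMDA-receptor response. The ordinary explanation applies here: AP5 is a competitive antagonist, and there is too little of it for this much glutamate.

DL-AP5 does cause a separate problem at mildly acidic pH in cells carrying the proton-gated channel ASIC1a. Its L-isomer and glutamate both bind that channel and enlarge its currents, which is why such preparations call for pure D-AP5 and an ASIC1a control. Your cells, however, give no current even on stepping to pH 6.0, which strongly activates ASIC1a. They have no ASIC current for either compound to enlarge, so the racemic drug is suitable.

**Solution**

1. Work out the active dose. Nearly all the NMDA-receptor antagonism comes from the D-isomer, so 50 µM DL-AP5 supplies about 25 µM of useful blocker.

2. Lower glutamate to about 10 µM and keep glycine saturating. This still gives a substantial response while competing much less with the antagonist.

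3. Raise DL-AP5 to 200 µM, and bring the solutions to pH 7.0 as you normally would.

4. Record a control response to glutamate and glycine at your usual holding potential in magnesium-free solution.

5. Apply the antagonist for about 30 seconds, then repeat the agonist pulse with the antagonist still present. Expect the response to be mostly blocked.

6. Wash out the drug and record the recovered response, as in any antagonist protocol.

7. Measure each response from the holding current just before the pulse, and express the block relative to the average of the control and recovered responses.

Keep your existing DL-AP5 stock, and run the series at pH 7.0 with 200 µM antagonist against 10 µM glutamate.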